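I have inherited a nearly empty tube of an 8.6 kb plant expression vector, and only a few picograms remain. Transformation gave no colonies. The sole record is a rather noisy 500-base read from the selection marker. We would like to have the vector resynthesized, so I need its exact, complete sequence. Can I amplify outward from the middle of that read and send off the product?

Outward primers would overwrite about 50 bases with whatever you ordered. Instead, point two nonoverlapping primers toward each other within your read, with their 5′ ends about 130 bp apart, and use PrimeSTAR GXL. The short amplicon will not swamp the reaction. Expect the entire vector plus 130 bp as well, at only slightly lower efficiency than outward primers give. Gel-purify and sequence that long product, trim the terminal primers and merge the duplicated ends. Read each primer site from its internal copy, using reads that continue past the primer's 5′ end.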